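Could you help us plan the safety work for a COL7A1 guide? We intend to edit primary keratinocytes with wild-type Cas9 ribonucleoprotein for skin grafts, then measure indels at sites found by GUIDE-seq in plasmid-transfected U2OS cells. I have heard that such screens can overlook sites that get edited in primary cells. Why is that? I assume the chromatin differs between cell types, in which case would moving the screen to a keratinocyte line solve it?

The misses are real. For an IL2RG guide, the U2OS hits remain at background in CD34+ cells given ribonucleoprotein, yet a small minority of sites nominated only by computation have indels there, at frequencies under 1%.

Nobody has established why. Cell type could matter, and so could delivery. The assay may also just lack sensitivity, since with that guide it overlooks a site edited in U2OS cells themselves. You therefore cannot rely on a better-matched line to close the gap. Adding predicted sites helps under any of these explanations, and I would do that for your grafts.

1. Keep the planned GUIDE-seq run and retain all its hits.
2. Search the whole genome for sequences resembling your target. COSMID will do this, set to at most three mismatches in the 19 PAM-proximal bases.
3. Pool the two lists. This is the step that matters most, as it reduces misses, though it cannot exclude them. Budget for dozens of sites, and keep those that rank low or show no editing in U2OS.
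4. Edit replicate cultures of primary keratinocytes exactly as you would for grafting. Mock-treat keratinocytes from the same donor.
5. Deep-sequence the entire pooled list in both groups. Treat a locus as edited when its indel frequency is reproducibly above the mock frequency at that locus.
6. If nothing meets that test, state that the sites sequenced had no detectable indels, naming the Cas9 used and your detection limit.
7. If something does, change to high-fidelity Cas9. It takes the IL2RG guide's edited sites down to background, which trimming that guide to 19 nucleotides does not. Resequence your full panel, and take the new enzyme forward if the sites are at background and COL7A1 editing still meets your needs.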